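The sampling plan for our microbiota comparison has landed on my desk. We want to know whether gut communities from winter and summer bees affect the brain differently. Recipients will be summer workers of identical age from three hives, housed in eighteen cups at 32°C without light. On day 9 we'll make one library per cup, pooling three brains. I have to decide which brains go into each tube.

Pooling treats contemporaries as interchangeable. Yet individuals can reach the same age at quite different points in their development, and a pool then reports whatever blend went in. Once it's mixed, I can't take it apart.

In our cups, some workers will be forager-like by day 8 and others still nurse-like. A tube could get three of either kind. With state linked to something like tenfold more brain genes than microbiota treatment, the scatter among tubes could swamp the community effect, or a lopsided draw could invent one.

The brains must stay separate until I know what each bee was. I'll take nine at random per cup, noting body weight, gut weight and a blind hypopharyngeal gland score. I'll measure cuticular hydrocarbons by GC–MS, spreading treatments across runs, and cluster relative abundances by Ward's method. Nurses and pollen foragers from our hives will anchor the labels, which glands and weights should corroborate. If the communities yield different forager-like shares, I'll pool randomly and report results with and without adjustment for composition. Failing that, every tube gets the same composition, using just the commoner state if the other is rare.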